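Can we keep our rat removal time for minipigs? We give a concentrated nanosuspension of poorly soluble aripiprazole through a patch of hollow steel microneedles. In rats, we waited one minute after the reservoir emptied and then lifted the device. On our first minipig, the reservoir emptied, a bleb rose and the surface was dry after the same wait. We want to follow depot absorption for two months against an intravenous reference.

Yes, keep your one-minute hold. Removal time becomes a serious issue with solid dissolving tips packed with poorly soluble drug, which may need days in living minipig skin before they separate from their backing. Lifting those early takes the dose out again.

Your needles are hollow and inject a liquid, so nothing has to dissolve or detach before removal. The empty reservoir, bleb and dry surface indicate that the dose is already in the skin. Record any leakage as usual, and calculate bioavailability from the dose-normalized plasma curve areas for the two routes.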